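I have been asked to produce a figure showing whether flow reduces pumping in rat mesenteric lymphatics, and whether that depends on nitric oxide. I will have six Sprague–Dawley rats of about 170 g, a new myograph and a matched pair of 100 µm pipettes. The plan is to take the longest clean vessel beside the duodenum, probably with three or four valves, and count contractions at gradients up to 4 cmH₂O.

First I must trim each vessel to two valves. Left at three or four, it would rarely slow at my gradients, and I could spend all six rats on a misleading negative. Most two-valve pieces respond without help.

I will fill with Krebs plus 0.5% albumin, allow 45–60 minutes at 37°C and 3 cmH₂O, and then superfuse without albumin. Next come two minutes each at 3/3, 4/2 and 5/1. Amplitude has to return to at least 75% of baseline within ten minutes back at 3/3. Any vessel that ignores flow gets 1–10 µM acetylcholine, which should take about a third off its frequency if the endothelium works.

Could I keep the length and perfuse 1 mM L-arginine? Most would respond, but the slowing often survives L-NAME, which would spoil half my figure. Raising the blocker to 1 mM would itself weaken contractions. Nothing in this job needs length anyway.

I will use short, unsupplemented vessels and plot each against itself, before and after 20–30 minutes in 100 µM L-NAME.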